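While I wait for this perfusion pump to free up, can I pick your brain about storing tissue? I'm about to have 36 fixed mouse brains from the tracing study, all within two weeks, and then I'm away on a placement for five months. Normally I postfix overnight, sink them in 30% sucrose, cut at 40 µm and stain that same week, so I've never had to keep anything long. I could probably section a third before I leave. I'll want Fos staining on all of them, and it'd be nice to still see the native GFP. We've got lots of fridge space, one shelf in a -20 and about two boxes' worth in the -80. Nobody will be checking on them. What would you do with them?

I'd cryoprotect all 36, freeze them whole and leave them at -80. Fos and native GFP generally keep well that way for five months. I wouldn't section a third first, because different storage histories could show up in your Fos counts.

1. Postfix overnight in 4% PFA at 4 °C, keeping the time consistent, since overfixation weakens both signals.
2. Sink them in 30% sucrose in PBS, usually two to three days. Allow for this after your last perfusion.
3. Blot them dry and freeze in powdered dry ice, or in isopentane at about -40 to -50 °C. Avoid direct liquid nitrogen, which cracks them.
4. Wrap each in cold foil and seal it in a small prechilled tube or bag, as drying is the main risk. Put a pencil label inside. Test the fit with empty containers now, since bags pack much better than conical tubes.
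5. Spread the experimental groups across both boxes and put them at the back of the freezer. Give the lab manager their location so they get moved if it fails.

If they won't fit, the good alternative is antifreeze at -20, made of 30% ethylene glycol, 30% sucrose and 1% PVP-40 in 0.1 M phosphate buffer. Let the sunk brains equilibrate in it for a few days in the fridge first, and wash it out through several changes of sucrose before cutting, or they won't freeze properly. Use one method for the whole cohort. Sucrose with 0.02% azide in the fridge would be my last choice for that long unattended.

When you're back, let the brains warm to cutting temperature for about an hour in the cryostat without thawing, cut at 40 µm and keep spare series in antifreeze. Stain in batches balanced across groups. If you have a spare brain, freeze it alongside for a trial run, and if its GFP looks dim, add an anti-GFP antibody to the Fos stain.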